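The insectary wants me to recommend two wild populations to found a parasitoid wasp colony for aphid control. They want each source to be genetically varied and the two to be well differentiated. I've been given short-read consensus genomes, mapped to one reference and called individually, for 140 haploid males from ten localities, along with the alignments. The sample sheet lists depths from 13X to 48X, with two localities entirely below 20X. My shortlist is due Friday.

Above all, I must choose which males are deep enough to compare. Shallow genomes look too much like the reference and each other, so I could reject a good source just because it received fewer reads. Keeping only sites called in nearly all 140 would hide that problem while potentially discarding most variation, because variable sites fail most often.

To find the cutoff and build the ranking, I'll work in this order.

1. In each male, I'll exclude reads with mapping quality under 20 and mask calls with quality under about 30, heterozygous calls, positions within 5 bp of indels, and long tracts shared with relatives.

2. I'll define pairwise distance as differences divided by sites called in both males, invariant sites included.

3. I'll plot depth against reference distance and against mean distance to a fixed panel roughly equally related to all localities, so ancestry doesn't imitate depth. My cutoff goes where the curves flatten. I have no established value for these wasps.

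4. Using males above it, I'll average distances by chromosome arm, within localities for π and between them for Dxy.

5. Any locality with fewer than two qualifying males gets a ratio: its π over that of similar-depth males from one well-sampled locality, across the same regions. I'll mark its differentiation as unresolved.

6. I'll replot the retained males. If the leftover slope rivals the gaps between candidates, I can multiply distances by f(standard depth)/f(observed depth), with f the fitted curve.

7. I'll test any completeness filter by tightening it gradually and watching polymorphic sites, π and reference distance. Falling per-site values mean it is removing variation selectively.

8. I'll repeat the calculations without any admixed tracts or inverted chromosomes, which can raise diversity.

Then I'll recommend two localities with high π and a Dxy that stands above their internal diversity. I'll present rankings, since even deep genomes may understate absolute values.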